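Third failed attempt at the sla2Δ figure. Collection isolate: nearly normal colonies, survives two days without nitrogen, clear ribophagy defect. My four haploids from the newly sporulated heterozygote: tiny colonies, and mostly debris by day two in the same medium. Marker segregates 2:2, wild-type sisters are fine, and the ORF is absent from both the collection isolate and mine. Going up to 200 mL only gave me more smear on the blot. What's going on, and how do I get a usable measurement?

Your fresh haploids are probably showing the real sla2Δ phenotype, and the collection isolate has likely acquired a suppressor or an extra chromosome. Four sick mutants with healthy sisters fit that well. The smear comes from dying cells, so more culture won't help. The original ribophagy defect is unconfirmed but may be real, since a suppressor can restore fitness without restoring autophagy.

Measure before they die. Grow fresh spores at 25°C with minimal passaging, wash gently and sample at 0, 2, 4, 6, 8, 12 and 24 hours without nitrogen, alongside wild-type sisters and atg1Δ. Score methylene blue throughout, and harvest 2 to 5 OD units straight into cold 10% TCA to stop proteolysis. Compare free GFP over total GFP at the latest point with about 90% survival and clear wild-type cleavage. Sorbitol at 1 M may reduce lysis, but give it to every strain.

There may be no such window, so start building an Sla2 auxin degron now. Try 250 µM auxin for 90 minutes before starvation, confirm depletion and include vehicle and auxin-treated untagged controls. Keep the assay short and recheck survival, since acute depletion may also kill over long treatments. Check GFP-Atg8 cleavage to distinguish a selective defect from general failure.

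To explain the discrepancy, spot both versions beside wild type at 25 and 37°C. Temperature sensitivity in only your haploids suggests suppression. Then cross the collection isolate to wild type and dissect. Both healthy and tiny sla2Δ spores would indicate a suppressor. Also put SLA2 on a centromeric plasmid into both versions. It should rescue your haploids unless there is a linked second mutation, and if the collection isolate's ribophagy defect persists, that defect belongs to its background.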